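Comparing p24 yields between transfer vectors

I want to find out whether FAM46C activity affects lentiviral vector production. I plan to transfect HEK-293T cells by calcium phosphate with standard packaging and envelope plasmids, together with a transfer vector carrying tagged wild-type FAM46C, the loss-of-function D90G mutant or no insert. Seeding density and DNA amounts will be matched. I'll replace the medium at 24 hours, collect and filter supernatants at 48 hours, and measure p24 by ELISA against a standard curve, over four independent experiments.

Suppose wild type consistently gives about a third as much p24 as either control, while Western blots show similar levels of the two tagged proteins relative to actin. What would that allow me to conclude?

I start with what p24 measures, which is capsid protein released into the medium, so it depends on both the number of producer cells and the output of each. That makes me wonder whether active FAM46C simply kills the producers. It can impair survival in myeloma cells, and D90G would not control for toxicity that depends on activity.

How much death would that take? I would need to lose roughly two thirds of the productive cells, averaged over the 24 to 48 hour collection window. The cells making Gag are largely the same ones expressing FAM46C, so their selective loss should lower the wild-type tag signal relative to actin, which also comes from untransfected cells. Similar bands argue against that, and against a broad collapse in protein synthesis. Normalising to actin could hide a uniform loss of cells, but losing that many so quickly would leave an obviously damaged monolayer. The sensitivity of myeloma cells is also tied to their heavy secretory load, which 293T cells lack. Modest growth slowing seems possible, but I doubt it could produce a threefold difference. A viable cell count at harvest would document this easily.

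I also consider variable calcium phosphate transfection and the burden of carrying an insert. Neither fits well, because the effect recurs over four experiments, and D90G is a nearly identical construct that is similarly expressed yet yields as much as the empty vector.

I would conclude that FAM46C overexpression reduces lentiviral particle output from these cells, measured as p24, by about two thirds, and that this depends on a function disrupted by D90G. I could not yet say whether Gag synthesis, stability, assembly or release is affected, or whether infectivity per particle changes. Blotting the lysates for Gag and titrating the supernatants would address those questions.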